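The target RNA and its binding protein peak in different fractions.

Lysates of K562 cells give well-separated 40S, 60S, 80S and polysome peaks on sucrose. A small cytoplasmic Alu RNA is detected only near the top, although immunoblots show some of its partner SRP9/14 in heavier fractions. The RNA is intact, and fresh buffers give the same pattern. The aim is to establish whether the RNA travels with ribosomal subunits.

The complex may be falling apart after the cells are opened. A good trace does not exclude this, and the low formaldehyde doses used for initiation factors may be too weak to prevent it.

To correct it, rock the cells in serum-free medium with 2% methanol-free formaldehyde for 10 minutes at room temperature, keeping cycloheximide present. Stop with 100 mM glycine and wash cold. Detergent alone lyses these cells poorly, so also sonicate on ice for five rounds of 10 seconds near 30% output. Polysomes remain detectable afterwards. Digest fractions with proteinase K and heat before extracting RNA.

These settings have a narrow basis, so bracket them with 0, 0.5, 1% and one dose above 2%. Plot the RNA at 40S and heavier as a share of its total. Work where the curve flattens, or just below the dose that impairs lysis. Expect wider peaks, and identify them by rRNA.

Check that SRP9/14 now accompanies the RNA while eIF3 stays mainly at 40S. Report comigration, and confirm it with a pull-down from unfixed cells.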